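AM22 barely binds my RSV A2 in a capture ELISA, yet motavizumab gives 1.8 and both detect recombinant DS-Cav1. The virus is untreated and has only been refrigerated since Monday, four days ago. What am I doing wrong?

Your assay is probably fine, and the four days in the fridge are the likeliest problem. AM22 needs prefusion F, which flips irreversibly to the postfusion form and can be almost gone from untreated A2 within about three days at 4 °C. Motavizumab binds both forms, so it stays strong. DS-Cav1 is engineered to remain prefusion, so it shows that AM22 works but says nothing about the state of your virus.

These are the causes I would consider, in order:

1. The F converted in the fridge. Use virus harvested that day and keep it on ice until loading.
2. The stock was already mostly postfusion. Sonication, late harvests and repeated thawing all contribute. Harvest around 60 hours, before the monolayer is destroyed, then scrape and clarify cold without sonicating. Snap freeze single-use aliquots with a stabilizer such as 25% sucrose for storage at -80 °C, and recheck AM22 binding after thawing.
3. The assay conditions are losing prefusion signal. Long warm incubations and detergent can destabilize native F while sparing DS-Cav1. Try capturing briefly at 4 °C, with no Tween until after the detection antibody step. Also check that your capture antibody doesn't favor postfusion F or compete with AM22 at the apex, though the latter is unlikely if DS-Cav1 was captured the same way.

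To tell these apart, run dilution series of Monday's virus, fresh virus and a portion of the fresh virus heated at 60 °C for 30 minutes as a converted control. Detect each with AM22 and motavizumab, and include DS-Cav1 and mock supernatant. Compare the ratio of the two signals as DS-Cav1 equivalents in the linear range, since 1.8 may be near saturation.

If fresh virus restores AM22 binding and heating removes it, storage or stock preparation was the cause. If fresh virus is also weak, stain live infected cells with AM22. Good staining points to the preparation or ELISA conditions, whereas poor staining despite good motavizumab binding would justify trying D25 and sequencing your stock's F gene.

If the antigen must keep, fix it fresh with about 0.05% formaldehyde (not formalin percent) for 12 to 24 hours at room temperature. Your window may differ, so titrate: too little lets F refold, and too much destroys both epitopes. Dialyze into 550 mM NaCl, since low salt may trigger refolding, store at -80 °C, and verify inactivation separately.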